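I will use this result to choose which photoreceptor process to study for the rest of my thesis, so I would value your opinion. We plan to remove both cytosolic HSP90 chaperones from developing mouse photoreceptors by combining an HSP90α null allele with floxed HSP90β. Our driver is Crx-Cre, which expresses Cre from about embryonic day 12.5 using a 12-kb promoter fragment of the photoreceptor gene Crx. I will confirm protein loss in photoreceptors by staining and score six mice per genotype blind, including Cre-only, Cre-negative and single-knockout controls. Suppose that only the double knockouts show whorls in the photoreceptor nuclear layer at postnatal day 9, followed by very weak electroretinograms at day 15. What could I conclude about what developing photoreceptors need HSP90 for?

A defect confined to double knockouts would indicate that the two chaperones cover for each other. Cre toxicity or a background mutation such as rd8 can disturb retinal layering, but either should also appear in related controls. Six mice per genotype are enough for a consistent, gross difference.

The weak electroretinogram might suggest a need for HSP90 in phototransduction or outer segment construction. However, the whorls are present at day 9, when outer segments are only starting to form, and photoreceptors that simply lack outer segments generally remain properly layered. A disorganized or dying retina would respond poorly six days later whatever the original defect, so the recording cannot identify the process.

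Whorls point more toward adhesion, polarity or cell fate, and often involve the outer limiting membrane. Photoreceptors build this junctional belt with neighboring progenitors and later with Müller glia, so a defect in either partner can buckle the layer. Assigning the whorls to photoreceptors therefore requires that deletion spare those neighbors.

That is uncertain with this driver. Crx is also expressed in bipolar cells, and a promoter fragment active from embryonic day 12.5 operates while much of the retina is still dividing. Even brief Cre expression in a progenitor permanently deletes HSP90β from all its descendants. Because HSP90α is absent everywhere, those cells would lose both chaperones. None of the control genotypes would expose this, and confirming loss in photoreceptors does not show retention elsewhere.

The result would establish that cytosolic HSP90 is needed in the Crx-Cre lineage for normal retinal layering and function, without identifying a photoreceptor process. Deletion in neighboring cells is a credible risk, though its extent is uncertain. Before committing the thesis, map recombination with a Cre reporter in embryonic and newborn retina, and extend the HSP90 staining to progenitors, Müller glia and bipolar cells in the double knockouts.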